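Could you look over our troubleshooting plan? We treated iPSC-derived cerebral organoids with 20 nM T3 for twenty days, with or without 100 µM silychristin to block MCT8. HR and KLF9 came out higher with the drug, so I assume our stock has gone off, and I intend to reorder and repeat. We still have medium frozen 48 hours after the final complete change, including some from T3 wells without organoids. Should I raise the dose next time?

Test that medium before changing anything. Chronic silychristin plus T3 can raise these transcripts, as deiodinase inhibition does, so your stock may be fine.

Assay T3 and calculate depletion = 1 − (T3 with organoids / T3 without organoids). Clearly lower depletion than with T3 alone supports inhibition, provided organoid size and apoptosis are comparable.

Then measure 3,3′-T2 and 3′-T1. If depletion has fallen, an unchanged T2 / (T2 + T1) points towards transport, whereas a much higher value points towards deiodination. Evidence for this distinction is limited, so check it against iopanoic acid.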